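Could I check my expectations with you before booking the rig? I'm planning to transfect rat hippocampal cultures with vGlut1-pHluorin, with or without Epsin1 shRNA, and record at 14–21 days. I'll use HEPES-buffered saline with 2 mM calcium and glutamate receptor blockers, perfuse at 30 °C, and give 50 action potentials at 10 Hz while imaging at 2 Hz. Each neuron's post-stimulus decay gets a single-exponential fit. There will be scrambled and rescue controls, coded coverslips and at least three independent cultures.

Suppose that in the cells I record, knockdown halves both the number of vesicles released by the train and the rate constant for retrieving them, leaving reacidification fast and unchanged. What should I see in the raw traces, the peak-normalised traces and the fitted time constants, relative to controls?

The signal reflects reporter released minus reporter retrieved and reacidified. With fast reacidification, the post-stimulus decay depends on the retrieval rate constant, while the number of vesicles released sets its amplitude.

One thing that does not cancel exactly between groups is retrieval during the five-second train. Taking an illustrative control time constant of 15 seconds and steady release, roughly 85% of the released reporter remains visible at the end of the train, against 92% with a 30-second constant. The knockdown peak is therefore about 54% of control, a small departure from half. Raw amplitudes also depend on reporter expression, which an ammonium chloride response can check.

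Recording at 30 °C slows retrieval relative to body temperature, but both groups share that temperature. Explaining a twofold difference would require a mismatch of many degrees between coverslips, which is unlikely with controlled perfusion. The size of the effect might differ at 37 °C, but that does not alter the prediction under the stated conditions.

The raw knockdown traces should rise to a little over half the control peak and initially fall at roughly a quarter of the control's absolute slope, with the tails eventually crossing. Peak-normalised traces should start together, with the knockdown decaying at half the rate. Fitted time constants should approximately double, for example from 15 to 30 seconds, while scrambled and fully rescued cells resemble controls. Imaging at 2 Hz is ample, and recording for about two minutes after the train will define the slower tail.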